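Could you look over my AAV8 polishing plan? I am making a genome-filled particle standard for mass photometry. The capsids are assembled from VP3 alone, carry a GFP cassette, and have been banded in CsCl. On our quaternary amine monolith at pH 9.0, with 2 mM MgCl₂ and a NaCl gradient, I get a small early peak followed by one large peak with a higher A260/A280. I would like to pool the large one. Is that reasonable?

The usual approach is to pool the full peak and trim its edges, and its weakness is that one peak can conceal two kinds of full capsid. In ordinary AAV8, some particles expose the negatively charged VP1-unique region and may transduce less well. They survive CsCl banding and largely overlap the main peak without magnesium. Resolving them calls for 10 mM MgCl₂, as 2 mM is unverified for that serotype.

Your capsids contain only VP3, however, so they have no VP1-unique region to expose. That population cannot form, and you can go ahead as planned.

1. Keep your current buffers and gradient.
2. Collect small fractions across the large peak.
3. Pool those with a steady, high A260/A280, omitting the leading edge where empty capsids may overlap.
4. Neutralize promptly and exchange into storage buffer, because prolonged alkaline exposure can alter capsids.
5. Confirm the filled proportion by mass photometry and measure the genome titer.

You have no reason to spend material on a magnesium screen or a VP1 antibody assay.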